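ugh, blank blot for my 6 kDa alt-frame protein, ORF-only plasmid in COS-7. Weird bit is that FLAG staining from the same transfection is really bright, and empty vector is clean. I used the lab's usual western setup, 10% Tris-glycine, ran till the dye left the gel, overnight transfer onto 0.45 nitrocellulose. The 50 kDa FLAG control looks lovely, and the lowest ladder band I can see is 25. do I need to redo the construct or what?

Keep the construct. You almost certainly ran the protein off the gel. On 10% Tris-glycine, 6 kDa travels with the dye front, and your ladder shows that everything below about 25 kDa is gone. Overnight transfer onto 0.45 micron nitrocellulose would probably lose any remainder, while the bright staining and clean empty vector say expression is fine.

Rerun leftover lysate like this:

1. Use a 16% Tris-tricine gel with a ladder reaching 2 to 3 kDa, and stop with the dye about a centimetre from the bottom. A 12% Bis-Tris gel in MES buffer also works if that's easier to borrow.
2. Load 20 to 40 micrograms alongside empty vector and your FLAG control, remembering that the control can't tell you whether small proteins are retained.
3. Transfer onto methanol-activated 0.2 micron PVDF in 20% methanol without SDS. Start with 100 V for 30 minutes in a cold tank, and put a second membrane behind the first to catch anything passing through.
4. Check that the smallest ladder bands are there, then let the membrane dry to improve retention. Rewet in methanol, rinse, block, and probe both membranes as usual.

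Signal on the second membrane means you should shorten the transfer. If both are blank but the small markers are present, the protein may be in the pellet you discard after lysis, so lyse cells directly in SDS sample buffer. If the staining looks membrane-associated, warm an aliquot at 37 to 50°C instead of boiling. It could also be washing off, which you can reduce by fixing the membrane in 0.4% paraformaldehyde for 30 minutes before blocking.

Don't be surprised if the band appears a few kDa high, as small FLAG-tagged proteins often do.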